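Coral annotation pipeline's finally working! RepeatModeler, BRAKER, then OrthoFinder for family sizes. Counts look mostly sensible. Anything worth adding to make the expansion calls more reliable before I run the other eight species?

Yes, I'd add a few checks, starting with retained haplotypes, which readily mimic expansions in heterozygous corals.

1. Run BUSCO on each assembly and protein set. If duplication exceeds roughly 5%, check read depth and use purge_dups where the duplicates sit at half coverage.
2. Keep only the longest isoform per gene before OrthoFinder and protein BUSCO, using AGAT for example.
3. Remove transposon proteins using InterProScan domains, and screen the repeat library for host genes so that real families aren't masked.
4. Screen contigs for Symbiodiniaceae and bacteria with BlobToolKit.
5. Use the same BRAKER version and protein database throughout, noting which species lack RNA-seq, since uneven evidence shifts counts.
6. Test expansions with CAFE5, using hierarchical orthogroups, a dated tree and an error model. Set aside families with 100 or more copies in any species when estimating the rate.

For the families you plan to highlight, search all nine assemblies with miniprot to catch missed or split genes, then check depth and gene trees. Try the finished pipeline on your poorest assembly first, as it will expose problems soonest.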